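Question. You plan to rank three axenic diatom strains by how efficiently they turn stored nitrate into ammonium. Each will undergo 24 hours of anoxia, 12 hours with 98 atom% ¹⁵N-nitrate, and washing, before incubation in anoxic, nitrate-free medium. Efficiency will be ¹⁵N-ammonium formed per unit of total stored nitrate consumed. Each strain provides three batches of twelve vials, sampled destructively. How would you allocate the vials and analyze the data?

Model answer. Unequal cell size might appear to spoil the comparison, but efficiency is expressed per unit of nitrate consumed, so biomass cancels. What does not cancel is the use of one emptying and refilling schedule on reservoirs that may drain at different speeds. The more original material a reservoir retains, the more it dilutes incoming label. Identical treatment can thus give each group a different bias, which no amount of replication averages away.

Some diatoms exhaust their nitrate in under a day of anoxia, and others take more than two. A slow strain may start with much unlabeled nitrate, whose use enlarges the denominator while adding nothing to the numerator. Two strains that both convert 90% would score 81% and 45% if their stores were 90% and 50% labeled. The ranking would reflect loading history.

Because labeling can be as low as about half despite starvation, vials must be reserved to measure it. Harvest three from every batch at time zero, leaving three for each of three later times. Extract the initial samples by repeated freezing and thawing, correct for adhering water, and measure both total nitrate and ¹⁵N-nitrate to obtain that batch's labeled fraction, f. With no external nitrate to take up, f should remain constant.

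Calculate efficiency as the increase in excess ¹⁵N-ammonium divided by the product of f and the decrease in stored nitrate, propagating the error in f. Confirm that recovery does not significantly exceed 100%, and compare strains on these corrected values, with batches as the replicates.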